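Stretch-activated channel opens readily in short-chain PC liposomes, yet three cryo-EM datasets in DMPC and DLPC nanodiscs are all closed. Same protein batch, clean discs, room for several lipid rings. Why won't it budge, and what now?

Most likely, thinning lowers the opening barrier but your channel still needs tension, which these discs don't supply. The scaffold also constrains thickness, so measure the bilayer in your maps. I'd try these in order:

1. Check whether the liposomes open without suction or osmotic gradients. If so, suspect the scaffold and image those liposomes directly.
2. Otherwise, try long, high-melting DSPC, assembled at room temperature. It expands MscL, possibly because underfilled discs generate tension. Your channel may differ, so compare with DMPC by DEER before imaging.
3. Create tension by extracting disc lipid with β-cyclodextrin. Screen roughly 10 to 100 mM of the more soluble methyl form over time, check by SEC and freeze promptly.
4. Add a gain-of-function mutation or titrate in lyso-PC.

Also check whether currents fade under sustained pressure. If they do, your structures could be inactivated, and a noninactivating mutant should come first.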